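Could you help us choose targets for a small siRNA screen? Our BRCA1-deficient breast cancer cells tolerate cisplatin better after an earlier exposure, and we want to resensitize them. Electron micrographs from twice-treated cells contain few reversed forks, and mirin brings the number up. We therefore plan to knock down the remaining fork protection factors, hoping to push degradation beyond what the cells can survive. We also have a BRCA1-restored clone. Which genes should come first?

A list drawn up now could aim your whole screen at degradation that these cells have already escaped. Adapted cells may reprime and seldom reverse their forks. Mirin also reduces detectable gaps and may divert repriming forks into reversal, so your rescue fits either history. That diversion is still hypothetical, so check before ordering.

First, run fibers after single and repeated exposure, with and without mirin. Give IdU for 20 minutes and CldU plus cisplatin for 60, then measure IdU in two-color tracts. Single exposure should produce mirin-sensitive shortening of around 30%.

Next, count reversed forks and internal daughter-arm gaps in both lines under both schedules, leaving mirin out. The restored clone protects reversed forks and so reveals changes in formation. Replicate well, because it will probably adapt less.

If twice-treated deficient cells still show mirin-sensitive shortening, protection factors are reasonable targets. If their tracts stay intact, gaps rise and reversal falls in the restored clone, put PRIMPOL first. Confirm that its depletion brings degradation back, then test survival separately.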